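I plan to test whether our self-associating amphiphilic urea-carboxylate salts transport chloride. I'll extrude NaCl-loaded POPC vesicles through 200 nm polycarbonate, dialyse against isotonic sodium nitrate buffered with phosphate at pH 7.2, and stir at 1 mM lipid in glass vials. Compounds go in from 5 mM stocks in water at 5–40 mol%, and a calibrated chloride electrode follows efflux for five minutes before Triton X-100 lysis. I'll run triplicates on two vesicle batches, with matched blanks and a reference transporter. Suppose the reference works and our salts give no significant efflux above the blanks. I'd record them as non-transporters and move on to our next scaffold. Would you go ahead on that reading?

A working reference would show that the vesicles hold a chloride gradient and that the electrode detects its release. External nitrate is a suitable exchange partner, so charge buildup is unlikely to hide an ordinary anion carrier. The aqueous additions dilute the outside solution by roughly 1–8%, a modest osmotic change that matched blanks cover. Detergent action at high loading would produce efflux, so it would not explain a negative result.

What remains untested is whether your compounds reach the bilayer. At 5 mM in water, these self-associating salts may sit in the stock as aggregates, with their hydrophobic parts buried and their ureas bonded to neighbouring carboxylates. On addition, they are diluted to roughly 50–400 µM and have only five minutes to separate, cross the water and insert into POPC. Loose micelles could do that quickly, but more stable assemblies could remain intact until you add Triton, even in a solution that looks clear. Adding more of the same stock may only supply more aggregates. The reference has its own delivery behaviour, so its success cannot distinguish this from an inability to carry chloride.

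The salts could well be inactive, since the carboxylate both repels chloride and competes for the urea. However, that would give the same flat trace as failed delivery.

Before recording them as non-transporters, I would add one comparison: deliver the same loadings from DMSO, where large aggregates are less likely, into rapidly stirred vesicles with matched solvent blanks. If solubility allows, a 40 mM stock keeps DMSO at roughly 1% or less. Efflux appearing only by that route would suggest that delivery was limiting. If both routes stay flat, record no detectable chloride/nitrate exchange under these conditions and move on. I am unsure whether activity will appear, but fairly confident that aqueous stocks alone risk a false negative. Results on this solvent effect are mixed, though, with mostly aqueous stocks working about as well as DMSO in some assays.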